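Glance at a PET scan days after injecting metal-labelled cells, and you might announce that they have colonised the spine. Much of that glow can be metal freed from dying cells and captured by bone. The label has outlived its carrier.

Or take a bright RNA spot in a nucleus, used to locate an active gene. Some RNAs gather far from either gene copy, possibly moving after synthesis, so you need a DNA stain too. Neither signal certifies its own origin.

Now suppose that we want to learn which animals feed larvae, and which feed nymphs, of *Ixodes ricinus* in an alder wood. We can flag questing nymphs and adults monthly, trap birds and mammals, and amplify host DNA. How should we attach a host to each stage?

You will be tempted to let each tick report its last meal. But host DNA, like the metal, may endure, and like the RNA spot, it needs independent evidence of its source. Otherwise larval hosts get counted as nymphal hosts, and the stages look too alike.

Larval DNA can indeed pass through two molts, sometimes as an adult's only detectable host. So use questing nymphs, which have fed once, for larval hosts. For nymphal hosts, take nymphs off animals. Write "larval or nymphal" beside every adult detection, and remember that two species may mean two meals. Because labs get differing results, check carryover in adults fed known, different bloods as larvae and nymphs.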